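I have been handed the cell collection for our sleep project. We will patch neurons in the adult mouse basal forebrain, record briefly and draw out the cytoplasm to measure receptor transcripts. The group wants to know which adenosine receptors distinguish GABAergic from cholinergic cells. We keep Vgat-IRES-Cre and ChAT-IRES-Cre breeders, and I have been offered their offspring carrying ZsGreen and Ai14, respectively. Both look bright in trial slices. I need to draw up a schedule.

My first thought is to take both sets of offspring, but an inherited reporter stays on after Cre activity at any age. In the Vgat cross, that can include well over half of the local cholinergic neurons. I could end up putting cholinergic cytoplasm into tubes marked GABAergic and blurring the very difference we want. Virus given to adult Vgat mice labels very few cholinergic cells, and its incomplete coverage hardly matters when I collect cells individually.

The ChAT cross is probably fine. Nearly all its labeled cells should be cholinergic, much as with virus. Labs do not all get the same result, though, so I need to test ours.

1. I will order AAV10-hSyn-DIO-mCherry at a few times 10^12 genome copies per ml for Vgat mice without a reporter allele.
2. After confirming atlas coordinates with a pilot, I will inject about 30 nl on one side at eight weeks, including Cre-negative littermates and a few histology animals.
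3. I will leave four weeks for expression.
4. I will check the Vgat group by Vgat in situ hybridization and the ChAT cross by ChAT immunostaining. Within the collection area, double-labeled cells divided by all reporter-positive cells should reach 95%.
5. I will make sure the Cre-negative brains are essentially unlabeled. If they glow, I need a lower titer or another batch. I will also inspect every mouse from the ChAT cross and drop any with obvious stray expression.
6. Once those checks pass, I will cut 250 µm coronal slices in cold NMDG solution and patch fluorescent cells clear of any injection track. I will add biocytin and confirm identity wherever the soma survives harvesting.

If we later add chemogenetic receptors, their controls must also be virally labeled so that we sample the same population. The Vgat surgeries set the schedule, so I will book them first.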